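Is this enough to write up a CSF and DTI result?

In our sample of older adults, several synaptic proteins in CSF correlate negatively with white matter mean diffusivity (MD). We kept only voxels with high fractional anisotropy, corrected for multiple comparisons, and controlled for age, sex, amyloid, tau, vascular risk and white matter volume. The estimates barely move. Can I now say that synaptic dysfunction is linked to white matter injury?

Check ventricular size first, because none of those precautions rules it out. Enlarged ventricles may dilute CSF proteins and also put more CSF into voxels you count as white matter. CSF diffusivity is about four times that of white matter, so a voxel can pass your anisotropy threshold and still read high. Lower protein plus higher MD gives exactly your negative slope.

1. Segment total ventricular and intracranial volumes from the structural images.
2. Regress the former on the latter and standardize the residual to get V. See how V relates to each protein and to regional MD.
3. Add V to your existing model, keeping the participants identical. Do this for each protein and region, since sensitivity may differ.
4. Report both coefficients, their confidence intervals, and the attenuation: 1 − (coefficient with V / coefficient without V).
5. Repeat without anyone who is cognitively impaired.

Judge by the coefficient, since lost significance may only mean lost precision. If it holds, report independence from ventricular size. If it drops substantially, say it cannot be separated from enlargement, which also reflects real degeneration. Evidence for the mechanism is limited, so avoid declaring an artifact.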